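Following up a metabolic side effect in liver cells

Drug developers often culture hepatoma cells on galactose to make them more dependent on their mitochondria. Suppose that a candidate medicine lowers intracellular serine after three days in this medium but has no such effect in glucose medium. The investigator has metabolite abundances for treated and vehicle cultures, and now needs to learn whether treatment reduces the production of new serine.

The customary choice is to label something the cells already consume, but neither obvious candidate serves well. Galactose feeds glycolysis slowly, while glutamine delivers so little label to 3-phosphoglycerate (3-PG) that downstream comparisons rest on faint signals.

Borrow glucose for a few minutes instead. This is long enough to label 3-PG, yet can be too short to undo three days of adaptation. Leave the spent galactose medium in place and add concentrated [U-¹³C₆]glucose at the lowest dose that labeled 3-PG well in a pilot. Extract at least three wells per group after 10 minutes, and another set after 30.

For 3-PG, phosphoserine and serine, express M+3 as a share of M+0 through M+3, corrected for natural abundance. Examine 3-PG first. When it is strongly and equally labeled, weaker product labeling in treated cells places the restriction after 3-PG.

This comparison does not give absolute flux on galactose. Experience with it is narrow, and rapidly reversible effects may escape it, so confirm that unpulsed cultures show raised 3-PG and lowered products.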